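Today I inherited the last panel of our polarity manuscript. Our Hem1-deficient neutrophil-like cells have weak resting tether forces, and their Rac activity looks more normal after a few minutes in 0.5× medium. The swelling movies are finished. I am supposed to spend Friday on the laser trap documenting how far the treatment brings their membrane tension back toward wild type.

I should expect that it may not come back at all. Surface demand grows as volume^(2/3), so doubling uses around 60% extra membrane from a store of perhaps 100%. Folds seem to pay that out without sustained tightening, even in low-tension mutants. Rac could instead be responding to geometry or osmotic side effects. Not every lab sees flat forces, so I will compare each cell before and after swelling, include mock exchanges, and gather enough pairs to resolve a meaningful rise. Without one, our manuscript cannot credit the rescue to tension.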